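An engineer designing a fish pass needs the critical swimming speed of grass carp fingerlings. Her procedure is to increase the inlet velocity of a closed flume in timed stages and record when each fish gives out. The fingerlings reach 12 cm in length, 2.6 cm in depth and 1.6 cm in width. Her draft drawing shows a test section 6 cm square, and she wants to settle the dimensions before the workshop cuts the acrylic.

The recorded speed belongs to the inlet, but fatigue depends on conditions beside the fish. An elliptical body has area A = π × depth × width / 4, here 3.3 cm². In a square of side s, it blocks a fraction b = A/s², here 9%.

The same discharge must pass through the remaining gap, so mean speed there rises by 1/(1 − b), about 10%, with higher local peaks. Confined carp also widen their tail strokes less, even when the walls are well beyond reach. She should therefore expect a result more than a fifth too low, despite meeting the conventional 10% limit.

For length L and thickness T, the standard multiplier is 1 + 0.4(L/T)b^1.5, here only 1.08. Most of the deficit would remain, so b itself must shrink.

Rearranging gives s = √(A/b). Taking b = 0.02 for design accuracy and rounding up yields 13 cm. Four body lengths for bursting puts the screens at least 48 cm apart.

A precautionary ceiling of 0.05 yields 9 cm, but performance between 2% and 9% is uncharted. That option needs checking against the 13 cm section with fish of matching size.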